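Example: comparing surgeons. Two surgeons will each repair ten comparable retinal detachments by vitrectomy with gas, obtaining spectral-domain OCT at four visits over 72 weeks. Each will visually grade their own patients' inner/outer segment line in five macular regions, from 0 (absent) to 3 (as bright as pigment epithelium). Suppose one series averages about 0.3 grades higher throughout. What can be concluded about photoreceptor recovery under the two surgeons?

Each surgeon grades only their own patients, so any difference between surgeons is also a difference between readers. The question is whether reading habits alone could produce 0.3 grades.

They easily could. The pigment epithelium anchors the top of the scale, but the boundaries between intermediate grades are matters of judgement. If one reader chose the next grade up in just three of every ten regions, identical scans would yield the whole gap. Neither reader is masked, and each is assessing their own work. Averaging over five regions and four visits reduces random error but leaves a consistent tendency to score generously untouched.

A constant gap across 72 weeks is just what such a tendency would produce, although an early, lasting surgical benefit could look the same. Changes over time within each series are more trustworthy, because a steady reader offset largely cancels.

The stored scans can separate these explanations. Remove the patient, surgeon and visit identifiers, shuffle the images, and have the same two independent readers grade them all, ideally also measuring the line's reflectivity relative to the pigment epithelium. Analyse the results as ten eyes per surgeon, since regions and visits within an eye are not independent.

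As it stands, the 0.3-grade difference does not show that photoreceptors recover better under either surgeon.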